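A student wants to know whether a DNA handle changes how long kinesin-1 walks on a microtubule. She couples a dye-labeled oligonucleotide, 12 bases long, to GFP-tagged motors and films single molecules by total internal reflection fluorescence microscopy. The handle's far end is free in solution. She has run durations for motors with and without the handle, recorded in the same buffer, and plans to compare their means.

A free cargo can lengthen measured runs despite negligible drag when it greatly slows the motor's diffusion. With kilobases of DNA, a detached motor probably lingers and rebinds unseen, merging consecutive runs. A 12-base handle, however, is far smaller than kinesin and barely changes how quickly it diffuses away. The ordinary comparison is therefore appropriate. Apply the same minimum duration to both groups, estimate each exponential mean by averaging the time in excess of that minimum, and bootstrap their ratio. Expect a value near one, and apply no correction for cargo-induced rebinding.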